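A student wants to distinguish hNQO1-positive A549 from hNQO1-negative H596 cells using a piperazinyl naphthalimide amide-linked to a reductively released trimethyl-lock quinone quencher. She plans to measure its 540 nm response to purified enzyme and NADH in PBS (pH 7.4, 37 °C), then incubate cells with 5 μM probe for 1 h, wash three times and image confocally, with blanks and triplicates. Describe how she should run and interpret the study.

The signal arises when probe enters a cell, cytosolic hNQO1 reduces its quinone, and the hydroquinone lactonizes to release the piperazinyl naphthalimide. That dye must then remain through washing and be fluorescent wherever it settles.

Before reduction, acidic compartments might conceivably activate the probe on their own. To erase the contrast, they would have to unmask a substantial fraction within an hour. A hindered tertiary amide hydrolyses negligibly on that timescale at pH 4.5 to 8, and neither the acylated nitrogen nor the one conjugated to the naphthalimide is appreciably protonated there. Activation itself occurs near neutral pH, close to the cuvette conditions.

After release, pH matters more because the dye has a basic amine. Protonation suppresses electron-transfer quenching and favours trapping in lysosomes, so acidity should brighten and retain the product. Differences in lysosomal content could shift the ratio between lines, perhaps by a factor of a few, but cannot supply product where little was made. Some dye will also escape during washing, although brief, identical washes are unlikely to remove a strong signal.

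She should first record spectra and a 540 nm time course with enzyme and NADH, alongside mixtures lacking each, and with dicoumarol added. She should then load both lines at similar density with 5 μM probe for 1 h, wash three times and image promptly, live, at identical nonsaturating settings. Whole-cell fluorescence should be corrected using unstained cells of each line, and dicoumarol-treated A549 will help tie the contrast to the enzyme. The expected result is enzyme-dependent brightening in the cuvette and clearly brighter A549 than H596 cells. This would support distinguishing the lines by hNQO1 activity, although the brightness ratio is not an activity ratio and any puncta mark where dye collects, not where the enzyme resides.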